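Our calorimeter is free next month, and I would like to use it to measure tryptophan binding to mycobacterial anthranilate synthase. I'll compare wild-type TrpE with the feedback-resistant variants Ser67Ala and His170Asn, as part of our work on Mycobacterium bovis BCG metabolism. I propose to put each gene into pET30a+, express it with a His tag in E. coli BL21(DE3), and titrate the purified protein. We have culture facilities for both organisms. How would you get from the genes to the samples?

Make all three proteins in BL21(DE3) from pET30a+, just as you intend. That inducible system works for both variants.

The case that needs a different route is Ser67Ala or His170Asn under the always-on hsp60 promoter of the shuttle vector pMV262. Those constructs consistently fail to clone in E. coli DH5α and are obtained by electroporating the ligations into BCG. Your vector is pET30a+ and your measurement needs only purified protein, so the whole job can stay in E. coli.

1. Ligate each coding sequence into pET30a+, in frame with the His tag. Recover the plasmids by your normal E. coli cloning procedure, with kanamycin selection and routine sequencing.
2. Transform BL21(DE3) with each plasmid and grow overnight starters from single colonies.
3. Dilute the starters into fresh broth with kanamycin and grow to mid-log phase at 37°C.
4. Cool the cultures to 20°C, add IPTG to 0.02 mM and shake for 16 hours.
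5. Harvest the cells, lyse them in cold buffer and spin out the debris.
6. Bind the soluble fraction to nickel resin, wash it and elute with imidazole. Use SDS-PAGE to choose which fractions to pool.
7. Dialyse all three proteins against the same buffer. Dissolve the tryptophan in the final dialysate, because mismatched buffers produce heat that obscures binding.
8. Measure the protein concentrations, degas the samples and run the titrations at one temperature. Subtract the heat from injecting tryptophan into buffer alone before fitting the curves.

Book the calorimeter and start building the three pET30a+ plasmids.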